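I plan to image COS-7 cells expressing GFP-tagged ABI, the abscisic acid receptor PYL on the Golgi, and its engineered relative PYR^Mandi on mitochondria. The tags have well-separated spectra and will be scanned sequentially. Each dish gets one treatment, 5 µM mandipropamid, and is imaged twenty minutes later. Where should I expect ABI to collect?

Bleed-through is the usual worry, but your separated spectra and sequential scans address it. More interesting is that you have an engineered protein beside its natural relative, at a high dose. Redesign can leave some of an old response intact, and plentiful ligand exposes it. Thus 5 µM ABA-AM, the permeable form of abscisic acid, weakly activates PYR^Mandi despite competing PYL, probably through retained affinity, and must come down to about 200 nM for a leak under 10%.

That requires the parent ligand, which you never add. The cross-talk is one-way, and 5 µM mandipropamid does not detectably make PYL bind ABI. Keep your dose and image as planned, expecting strong mitochondrial recruitment and no detectable recruitment to the Golgi.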